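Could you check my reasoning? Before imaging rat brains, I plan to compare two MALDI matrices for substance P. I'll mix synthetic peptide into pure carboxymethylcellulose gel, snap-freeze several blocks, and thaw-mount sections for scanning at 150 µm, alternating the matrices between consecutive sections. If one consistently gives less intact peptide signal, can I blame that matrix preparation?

Uneven mixing is the obvious concern, but alternating consecutive sections takes care of it.

Freezing and later thawing an untreated sample can also mislead, because any degrading enzymes survive to eat away the target. That is why fresh brain needs heating at 95 °C before freezing: snap-freezing even one minute after decapitation leaves labile neuropeptides depleted. However, this loss requires peptidases, and your blocks contain only peptide, polymer and water.

So yes, a consistent difference shows that one matrix preparation detects substance P less well in this gel. Snap-freeze and mount the blocks as planned, and compare intensities between neighbouring sections.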